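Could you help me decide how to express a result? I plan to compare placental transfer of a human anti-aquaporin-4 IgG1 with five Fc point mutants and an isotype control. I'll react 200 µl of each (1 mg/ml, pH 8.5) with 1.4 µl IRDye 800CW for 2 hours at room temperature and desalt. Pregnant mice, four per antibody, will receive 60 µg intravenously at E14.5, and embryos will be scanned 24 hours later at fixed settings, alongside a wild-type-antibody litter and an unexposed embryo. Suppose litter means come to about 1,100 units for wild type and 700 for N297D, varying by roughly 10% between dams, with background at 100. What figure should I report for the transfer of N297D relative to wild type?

An antibody in this experiment first spends two hours at pH 8.5 acquiring dye on its lysines, conditions that IgG tolerates well. Each variant reacts separately, so a dimmer conjugate would look like poorer transfer in every dam receiving it. To explain the whole difference, however, N297D would have to be about 40% dimmer per molecule. It has the same lysines as wild type and meets the same dye at the same concentration and pH, and losing the glycan should barely alter overall reactivity. Pipetting 1.4 µl and hydrolysis of the dye might produce differences of roughly 10 to 20%. That would shift the estimate but is unlikely to erase the reduction.

After injection, the antibody circulates for a day, is recycled by FcRn, and is carried to the fetus, largely through the yolk sac in mice. Some binds maternal aquaporin-4, but both versions share that specificity. Some is cleared or degraded, and the scanner cannot distinguish intact antibody from retained dye-bearing fragments. Heavy labelling can accelerate clearance, but this recipe should give only a few dyes per molecule at most. With both conjugates desalted and treated alike, intact IgG probably dominates the comparison. Any difference in maternal persistence caused by the mutation is included in the result, which therefore describes overall delivery to the embryo.

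At scanning, the embryo adds its own background, which must come off both readings. The ratio is (700 − 100)/(1,100 − 100), or 0.60, whereas the uncorrected values would give 0.64.

The figure to report is about 60% of wild type, described as background-subtracted embryo fluorescence at 24 hours. With four dams per group, the standard error is roughly five percentage points, excluding labelling variation. Scanning equal amounts of the two diluted conjugates would cover that remaining uncertainty, and if they differ, 0.60 should be divided by the brightness of N297D relative to wild type.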